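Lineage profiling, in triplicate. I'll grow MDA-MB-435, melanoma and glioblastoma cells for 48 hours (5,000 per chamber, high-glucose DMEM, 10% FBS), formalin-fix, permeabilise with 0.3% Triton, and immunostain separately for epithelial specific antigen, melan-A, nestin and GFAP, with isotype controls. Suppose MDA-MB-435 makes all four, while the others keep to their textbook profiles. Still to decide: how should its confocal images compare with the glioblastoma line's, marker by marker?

Let's start with where these markers earned their meaning, which is mostly tissue sections. Using them on cultures assumes that the cells retain the antigens and that processing preserves them.

Could plastic and serum switch on markers that a tumour would lack? They could, but we are comparing cultured cells in the same medium, and we are given that MDA-MB-435 makes all four. Induction would matter only if we extended the claim to tumours. Conversely, glioblastoma lines often lose GFAP in serum, but ours is taken to keep its textbook profile.

What about Triton stripping the membrane-associated antigens, epithelial specific antigen and melan-A? We would need nearly complete loss to turn a positive into a negative, and formalin crosslinking beforehand makes that unlikely.

So we expect epithelial specific antigen at the surface of MDA-MB-435, perhaps with some cytoplasmic signal, and melan-A as granular cytoplasmic staining. The glioblastoma line should look like its isotype controls for both. Nestin should show cytoplasmic filaments in both lines, and GFAP should also be positive in both, though not necessarily equally bright. The first two markers separate the lines, and the last two are shared.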